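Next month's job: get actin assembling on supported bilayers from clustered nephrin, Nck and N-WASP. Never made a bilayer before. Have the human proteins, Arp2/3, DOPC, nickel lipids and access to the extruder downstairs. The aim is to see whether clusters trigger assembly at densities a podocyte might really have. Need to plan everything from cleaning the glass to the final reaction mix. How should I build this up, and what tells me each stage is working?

I would establish a fluid bilayer, then clustering, then actin assembly. You need His-tagged, phosphorylated nephrin tail, since Nck binds its phosphotyrosines. Phosphorylate it with Lck or Fyn and confirm by mass spectrometry. His8 or His10 anchors better than His6.

Dry DOPC with 2% nickel lipid and 0.1% fluorescent lipid, leave under vacuum for two hours, and hydrate to 1 to 2 mg/mL in HEPES with 150 mM NaCl. Extrude 21 times through 50 nm pores. Sonicate coverslips in 2% Hellmanex, rinse thoroughly, and plasma clean just before use (or etch with NaOH). Add 0.5 mg/mL vesicles for 30 minutes at 37 °C, wash, and block with 1 mg/mL BSA. Never let air touch the bilayer. A small bleached spot should recover about 90% within a minute or two. If not, suspect the glass.

Bind labelled nephrin at 1 to 100 nM for an hour, wash, and confirm mobility. Calibrate intensity against single molecules or lipid standards. I don't know a reliable podocyte density, so span tens to a few thousand molecules per square micrometre and compare your threshold with estimates from slit diaphragm spacing.

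Add about 1 µM each of Nck and N-WASP, then titrate down. Expect clusters within minutes that fuse and exchange material, and none with unphosphorylated nephrin.

Finally, keeping both proteins present, add 1 µM Mg-ATP actin (5 to 10% labelled) and 10 to 30 nM Arp2/3. Start with 20 mM HEPES at pH 7.3, 50 to 100 mM KCl, 1 mM MgCl2, 0.5 mM ATP, 0.5 mM TCEP, BSA and oxygen scavenger. Avoid EDTA and minimize EGTA and DTT to protect the nickel anchors. Image by TIRF every 15 seconds, looking for actin appearing first at clusters. About 10 nM capping protein helps confine it.

Omit Nck and Arp2/3 in turn, and compare clustered and unclustered surfaces at matched N-WASP density to separate clustering from recruitment.

Before relating your threshold to podocytes, repeat the density series with temperature, pH and salt matched together: 37 °C in the chamber, pH 7.0 to 7.2 set warm, and 100 mM KCl, then toward 150 mM. Raising only the salt can give a false negative, since it weakens electrostatic binding, while warmth and lower pH favour actin assembly. They may not compensate in your system, so keep a 50 mM KCl reaction to confirm the proteins are active, and a warm bilayer without nephrin to measure the faster spontaneous assembly.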